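A biochemist whose bacteria insert phosphoserine at a stop codon would naturally take full-length protein as proof of insertion. But in cells lacking the termination factor RF1, ordinary amino acids can go in instead, and a handsome yield may be mostly unphosphorylated. Counting finished product cannot reveal which of two processes made it.

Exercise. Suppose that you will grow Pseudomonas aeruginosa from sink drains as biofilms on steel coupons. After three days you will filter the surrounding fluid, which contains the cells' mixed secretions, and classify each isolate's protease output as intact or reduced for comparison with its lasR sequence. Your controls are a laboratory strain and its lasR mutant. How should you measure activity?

Solution. Digested protein is also a finished product, and a mixture of enzymes offers several ways to make it. On a general substrate, proteases outside LasR control might stand in as the ordinary amino acids do, making a deficient isolate seem normal. That mechanism is unproven.

What is known, from liquid cultures, is that the customary substrate, hide powder, can miss clinical lasR mutants while correctly separating a laboratory pair. Casein and elastin reveal the loss more reliably, so start with both. Apply 30 µL of biomass-matched filtrate to a disk on skim milk agar for 16 hours at 37°C, and test 100 µL against 10 mg of Elastin-Congo Red. Because biofilms may differ, check both assays on coupon-grown parent and mutant pairs from drain backgrounds, and place each threshold in the gap between parents and mutants.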